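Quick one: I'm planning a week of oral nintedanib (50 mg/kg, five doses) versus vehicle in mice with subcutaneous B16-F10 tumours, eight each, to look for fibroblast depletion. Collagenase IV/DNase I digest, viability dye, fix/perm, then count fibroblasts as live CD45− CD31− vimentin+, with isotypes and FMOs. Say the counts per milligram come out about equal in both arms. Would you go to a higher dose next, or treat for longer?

Before reading anything into equal counts, I'd ask which cells land in that gate. Removing CD45+ and CD31+ cells takes out leukocytes and endothelium, but leaves the melanoma cells. B16-F10 cells express vimentin, as melanomas generally do, so after permeabilisation they will stain along with the fibroblasts.

A little tumour contamination might be tolerable, but these tumours are densely packed with cancer cells and have sparse stroma. As a rough illustration, if fibroblasts make up 2% of the gate, eliminating every one would lower the count by just 2%, which would vanish in the variation between digests with eight mice per arm. Isotypes and FMOs won't reveal this, because the vimentin staining on the tumour cells is real and specific.

What you'd mostly be measuring is viable melanoma cells per milligram of melanoma. That could stay much the same whether nintedanib removed most of the fibroblasts or none, and even if the tumours ended up smaller. A stronger or longer regimen could easily give you the same uninformative result.

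The cleanest fix is to implant B16-F10 carrying a fluorescent label that survives your processing, and exclude those cells. Then identify fibroblasts positively within the live CD45− CD31− population, using PDGFRα with podoplanin or CD90. Run cultured B16-F10 through the same digest and stain to see where they fall, and use counting beads to report cells per milligram and per tumour. Since nintedanib targets PDGF receptors, I'd also stain sections for more than one fibroblast marker, so that reduced marker expression isn't mistaken for cell loss.

So I wouldn't raise the dose or extend treatment yet. Keep the five doses at 50 mg/kg and change the panel first, because this gate can't tell you whether that regimen already works.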